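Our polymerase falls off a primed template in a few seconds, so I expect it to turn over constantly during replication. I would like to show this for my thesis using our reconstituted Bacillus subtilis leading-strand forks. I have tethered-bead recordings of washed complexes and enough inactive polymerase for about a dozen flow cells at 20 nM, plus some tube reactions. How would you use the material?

Treat constant turnover as an open question. Partners at a fork can anchor a polymerase that barely stays on DNA by itself. First check whether your washed complexes synthesize for much longer than those few seconds, which would already indicate retention.

Spend nine flow cells on three conditions, with three cells apiece: buffer, 20 nM working polymerase and 20 nM inactive polymerase. Make sure the inactive preparation has no exonuclease activity. You need the working enzyme because extra polymerase may brace the helicase regardless of catalysis, so comparing mutant with buffer alone could hide turnover behind improved stability. Score pause-free distances. Turnover predicts that the mutant falls short of the working enzyme, while bracing alone predicts that both rise together.

Use the remaining cells to ask whether the mutant extends unwinding when no working polymerase is present.

In tubes, sample a time course with saturating mutant. Products that elongate at normal speed and level off near the total length of your washed complexes suggest that the mutant competes but must wait for a vacancy. Your thesis should distinguish that from eviction and leave the lagging strand open.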